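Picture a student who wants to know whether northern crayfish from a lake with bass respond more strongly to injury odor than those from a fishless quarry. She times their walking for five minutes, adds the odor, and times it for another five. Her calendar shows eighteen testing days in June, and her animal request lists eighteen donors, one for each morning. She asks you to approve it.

One donor for each morning means that donor and date change together. If Tuesday's animals barely react, was it Tuesday, or Tuesday's donor? She cannot tell.

She wants freshness because the cue is said to decay within hours. Yet wound rinse frozen promptly still alarms this species about a month later, and very little is needed. She can spare fifteen animals.

She should chill three crayfish, males and females, for ten minutes and kill them by splitting the midline. Five cuts per animal, through both claw palms and three abdominal joints, expose ten faces, each flushed with 10 mL of water. She filters the combined rinse and immediately freezes daily portions at −20°C. Each is thawed, diluted tenfold and used within about 3.5 hours.

Now follow the arithmetic. Her 300 mL becomes three liters. At 20 mL per 10 L tank, that is 150 doses from one mixture.

Findings on freezing are mixed across laboratories, so she should run water controls throughout June and verify that the cue keeps slowing animals more than water does.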